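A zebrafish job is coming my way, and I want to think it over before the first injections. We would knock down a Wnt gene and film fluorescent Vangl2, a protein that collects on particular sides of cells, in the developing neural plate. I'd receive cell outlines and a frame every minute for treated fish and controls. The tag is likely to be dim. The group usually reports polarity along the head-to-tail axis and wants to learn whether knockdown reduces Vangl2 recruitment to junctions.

These data come from reading brightness around each cell's edge. Enrichment along one axis makes a wave with two peaks, with amplitude A and offset δ from the body axis. Our usual number is A·cos(2δ), which falls by half at a 30° offset with no protein lost.

For myosin in the early Drosophila germband, alignment differences exaggerate the gap between normal and twist mutant embryos, although labs don't all agree. It isn't established for Vangl2 in fish. If it carries over, I could report a recruitment defect when polarity has merely turned, so I'll check.

1. I'll match tags and imaging, and synchronise movies to the start of tissue extension.
2. I'll remove pixels within 2 pixels of each vertex and computationally unstretch elongated cells, whose shape can bias A.
3. I'll take the period-2 Fourier component of each perimeter trace, getting A from its amplitude and direction from its phase. This must precede averaging, or differently oriented cells will cancel.
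4. I'll calculate the rate as [A(t + 1 min) − A(t − 1 min)]/2 min.
5. I'll plot projected score, A, rate and |δ| over time, with each embryo as one replicate.

A gap that shrinks without projection, together with differing |δ|, means I report an alignment effect with confidence intervals for A. A difference in A or its rate sends me to measure density on the enriched junctions. I might find both.

Our technician asks, "How much can you trust that with such a faint tag, and what if it doesn't work?"

The separation is sound geometry, but noise inflates A and scatters angles. If the traces are weak, I'll first try shuffling intensities among each cell's junctions to estimate chance amplitude, though that fix is unproven. If real amplitudes don't stand clear of that baseline, I'll get brighter movies before making any recruitment claim.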